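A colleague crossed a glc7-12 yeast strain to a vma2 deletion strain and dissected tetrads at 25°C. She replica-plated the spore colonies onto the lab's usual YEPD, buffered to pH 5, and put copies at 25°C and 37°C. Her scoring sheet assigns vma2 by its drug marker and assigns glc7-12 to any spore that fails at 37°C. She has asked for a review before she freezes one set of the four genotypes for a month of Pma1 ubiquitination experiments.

The 37°C plates are buffered to pH 5, and that medium suppresses the temperature sensitivity of glc7-12. Expect the single mutant to grow, though perhaps with smaller colonies than wild type. Her sheet could therefore put a glc7-12 strain in the freezer as the wild-type control. The spores that grow very poorly at 37°C should be the double mutants, which resemble vma2 single mutants at 25°C.

She should rescore before freezing. First, she should spot the glc7-12 parent and wild type on buffered and unbuffered YEPD at both temperatures. Mutant growth at 37°C only on buffered plates indicates suppression, while growth on both calls for checking the strain and incubator. She can then score spores with intact VMA2 on unbuffered plates, confirm vma2 by poor growth at pH 7.5, and sequence GLC7 in the vma2 spores.

She should keep several independent spores of each genotype. In the ubiquitination experiments, she should shift the vma2 single mutant alongside the double mutant and measure Pma1 directly, because growth does not show which Glc7 functions remain.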